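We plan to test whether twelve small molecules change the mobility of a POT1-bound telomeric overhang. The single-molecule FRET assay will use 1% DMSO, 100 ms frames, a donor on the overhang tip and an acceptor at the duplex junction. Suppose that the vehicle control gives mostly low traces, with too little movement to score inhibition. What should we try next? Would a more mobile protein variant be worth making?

Before changing the protein, consider that your score for all movement comes from the gap between two chosen points. Such a measurement responds well to travel toward the reference point, but poorly to travel that ends somewhere else. When the signal also falls steeply with distance, a near miss can look like very little movement.

Your reference point is the junction, whereas a POT1-bound tip comes closest a little way inside the duplex. The assay will therefore understate mobility. You could discard a usable complex, or call a compound inactive because the motion it stops was barely visible.

Low tip-to-junction FRET does not rule out looping, so move the acceptor first. Keep the donor where it is, and compare the junction construct with two labelled about four and eight base pairs inside, all in your DMSO buffer. Record bare DNA and the bound baseline for each. Inspect a few hundred traces individually, since even a good position may show high spikes in only about a quarter of them. Confirm that the spikes survive washout of free POT1. Then test your compounds on the construct whose dynamic traces span the widest reproducible range, which need not be the one labelled deepest.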